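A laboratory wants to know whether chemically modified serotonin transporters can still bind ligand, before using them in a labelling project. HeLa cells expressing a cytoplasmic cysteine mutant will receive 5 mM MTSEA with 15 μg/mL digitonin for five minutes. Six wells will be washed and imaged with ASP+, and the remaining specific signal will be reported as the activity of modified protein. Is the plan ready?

The calculation assumes that treatment reaches every molecule in an enclosed space. When an enclosure is only partly opened, some targets escape and are counted as resistant. RNA staining in tadpole tails has the same weakness: the rod-like notochord stains readily when freshly cut, but poorly once healing seals it, so restricted entry passes for reduced expression.

In this plan, the plasma membrane is the seal, and transporters that MTSEA never modifies will bind normally. Their signal will be credited to modified protein. At this digitonin dose, about half the binding can remain even when full modification would abolish it, and six wells may agree closely on the wrong answer.

The plan therefore needs a detergent titration, because even millimolar MTSEA does not guarantee complete modification. Run digitonin from zero to beyond 25 μg/mL against 1 μM to 5 mM MTSEA. Compare each curve with reagent-free cells at the same detergent dose, subtracting the signal left in 10 μM fluoxetine. Adopt the lowest dose that maximizes inhibition while leaving clear membrane binding in those controls. Attribute residual activity to modified protein only if neither more digitonin nor more MTSEA reduces it.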